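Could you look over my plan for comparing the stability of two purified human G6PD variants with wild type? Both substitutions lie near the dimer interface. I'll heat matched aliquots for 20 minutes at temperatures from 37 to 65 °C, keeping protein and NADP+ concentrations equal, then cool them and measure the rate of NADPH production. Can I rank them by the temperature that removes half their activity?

Rejecting this ranking over misleading G6PD dimers would be a mistake. That worry belongs to partially native gels, where some severe variants persist as slow dimers, a lab-dependent result that needs checking with controls. You are measuring surviving activity, so band persistence never enters your estimate.

Divide each rate by that protein's unheated rate, fit the decline against temperature, and find the 50% point. Repeat independently to estimate uncertainty, then rank the three proteins by half-inactivation temperature as planned.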